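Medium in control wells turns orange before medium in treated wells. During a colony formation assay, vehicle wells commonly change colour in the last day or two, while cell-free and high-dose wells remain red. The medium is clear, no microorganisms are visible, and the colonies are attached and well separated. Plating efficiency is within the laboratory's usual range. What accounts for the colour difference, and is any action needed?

This is normal acidification by growing cells, and no action is needed. Phenol red shifts from red through orange to yellow as the pH falls. Vehicle wells contain the most cells by the end of the assay, so they produce the most lactate. High-dose wells have few metabolising cells and cell-free wells have none, so both stay red, which also argues against a problem with the incubator's CO2 or the medium.

Clear medium, attached colonies and the usual plating efficiency all indicate a healthy assay. Fix and stain as planned, once control colonies exceed about 50 cells and before they begin to merge. Use the colony counts as the result, since colour is only a rough guide to total cell mass.

If a future run turns yellow with several days still to go, use more medium (3 to 4 mL per well in a six-well plate) or change it midway. Treat all wells alike, replace the drug if exposure is continuous, and pipette gently against the wall so that dislodged cells do not seed satellite colonies.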